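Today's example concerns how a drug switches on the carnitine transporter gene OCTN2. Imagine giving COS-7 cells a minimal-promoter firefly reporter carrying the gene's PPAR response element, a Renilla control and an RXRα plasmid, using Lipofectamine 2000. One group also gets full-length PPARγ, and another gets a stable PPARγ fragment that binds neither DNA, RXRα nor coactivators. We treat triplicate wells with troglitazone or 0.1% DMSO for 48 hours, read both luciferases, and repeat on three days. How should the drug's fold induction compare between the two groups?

Let's start with what makes light. Troglitazone binds PPARγ, which sits on the response element with RXRα and recruits coactivators. Full-length receptor can do all of this. The fragment cannot, and because it competes for neither DNA, RXRα nor coactivators, it shouldn't act as a dominant negative either. We can treat it much like an empty vector.

Could the cells' own PPARγ drive the reporter in both groups? It could contribute, especially as we are supplying its partner. But to erase the difference, it would have to nearly saturate the response across many copies of the reporter, leaving little for overexpressed receptor to add. COS-7 cells have little PPARγ activity, which is one reason they suit this assay. We should expect a small background response at most, and the fragment group measures it for us.

Next we ask whether our ratios cancel what we think they do. Over 48 hours, troglitazone might alter cell health or Renilla expression. Effects shared by both groups largely cancel in the comparison, whereas a receptor-dependent fall in Renilla would not. However, Renilla would have to drop by half or more to mimic a severalfold induction. That is unlikely at a nontoxic dose and would be obvious in the raw counts.

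Finally, full-length PPARγ may raise the DMSO baseline through ligand-independent activity or cellular lipids. This can compress its fold induction, but a full agonist normally still gives a clear rise above that baseline.

So, dividing firefly by Renilla and then drug by each group's own DMSO value, we expect clearly greater induction with full-length PPARγ. As a rough estimate, it should be a few fold, against about 1 to 1.5-fold with the fragment. That difference would show that troglitazone activates this element through functional PPARγ.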